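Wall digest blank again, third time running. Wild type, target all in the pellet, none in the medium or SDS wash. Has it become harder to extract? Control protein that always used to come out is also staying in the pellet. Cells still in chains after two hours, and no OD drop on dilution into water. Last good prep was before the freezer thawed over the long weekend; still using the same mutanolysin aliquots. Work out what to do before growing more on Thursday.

My best bet is that the mutanolysin died in the thaw. The control protein is stuck too, the chains are intact and the cells aren't osmotically fragile, so the wall isn't being digested. Nothing suggests the target itself has changed. I'll retire those aliquots and order or borrow fresh enzyme today.

Before Thursday, I'll test old enzyme, fresh enzyme and no enzyme on spare cells or a washed plate scrape. I'll use an OD600 of about 0.6 in fresh buffer without sucrose, around pH 6.5, with 100 U/mL at 37 °C, and follow OD for an hour. Adding a little SDS to a sample at the end will reveal weakened cells that haven't burst.

If only the fresh enzyme clears them, that settles it. If both work, I'll remake the digest buffer. If neither does, I'll suspect resistant cells and try mid-exponential ones with more mutanolysin plus 1 mg/mL lysozyme, streaking for purity alongside.

Thursday's culture goes ahead once a digest passes the water dilution test and releases the control protein. Any saved pellets are worth redigesting, since the target should still be in them. The new stock goes into dated, single-use aliquots at −20 °C, with a few in another freezer.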